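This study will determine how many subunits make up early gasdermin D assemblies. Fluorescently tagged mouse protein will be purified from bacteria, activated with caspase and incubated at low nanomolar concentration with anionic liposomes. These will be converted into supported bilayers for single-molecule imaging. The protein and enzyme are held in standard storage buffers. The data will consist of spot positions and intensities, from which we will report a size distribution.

Images record only protein that remains membrane-bound, so failed assembly can leave empty membrane without any excess of monomers. Routine reductants (1 mM DTT, TCEP or 2-mercaptoethanol) can cause such losses at 2 nM protein, and an intensity histogram alone would miss them. We will therefore proceed in this order.

1. We will exclude reductants from dilution and incubation buffers. We will divide each stock's reductant concentration by its dilution factor, sum the protein and caspase contributions, and exchange buffers where needed.
2. Because bacterial protein can arrive S-acylated, we will block free thiols with N-ethylmaleimide, cleave with hydroxylamine, capture and immunoblot. C192A and a sample lacking hydroxylamine will serve as controls.
3. Our first endpoint will be spots per area, corrected for dilution and compared with uncleaved protein. Findings on reductants vary between groups, so a parallel sample with 1 mM DTT will measure our preparation's sensitivity.
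4. Only afterward will we fit Gaussians at integer multiples of monomer brightness, correcting for dark tags. Density and size will be reported separately.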